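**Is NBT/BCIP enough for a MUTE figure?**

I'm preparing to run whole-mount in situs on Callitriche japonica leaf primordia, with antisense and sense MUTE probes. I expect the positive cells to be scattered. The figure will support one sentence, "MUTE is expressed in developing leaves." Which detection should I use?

**Best answer**

Use your normal NBT/BCIP detection. Comparing it with fluorescence matters when a conclusion rests on where expression ends: SPCH in these primordia stains only at the base, though tyramide fluorescence with clearing and confocal imaging shows apical cells too. Your sentence claims only presence, which additional positive cells couldn't overturn, and colour staining does detect scattered MUTE cells in this species. Develop antisense and sense samples for the same time. If you get clearly stained cells and a blank control, photograph both and make your figure.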